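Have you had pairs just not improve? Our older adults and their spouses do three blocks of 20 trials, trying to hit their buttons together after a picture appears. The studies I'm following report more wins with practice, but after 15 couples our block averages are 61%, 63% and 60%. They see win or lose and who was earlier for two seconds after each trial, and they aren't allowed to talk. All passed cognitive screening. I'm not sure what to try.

Flat scores needn't mean anything is wrong. With 15 couples, each average is uncertain by at least five points either way, which could hide modest learning.

My best bet is that they're simply reacting to the picture, which can win under the usual (RT1 + RT2)/8 window. That varies between groups, so look for fast presses. Check whether whoever was earlier slows on the next trial more than in shuffled trial orders, and rescore people against other participants' spouses. If those pairings also win about 60%, there's little sign of coordination.

They may also be missing the feedback, so ask a few to explain it. Then pilot four seconds of feedback, ten practice trials and the instruction "match your partner." If they're racing, narrow the window smoothly for fast presses and add only "it's harder if you respond fast."

Look at the gaps in milliseconds too. If those shrink, your win window is hiding improvement. If nothing helps, have them aim for about a second after the picture.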